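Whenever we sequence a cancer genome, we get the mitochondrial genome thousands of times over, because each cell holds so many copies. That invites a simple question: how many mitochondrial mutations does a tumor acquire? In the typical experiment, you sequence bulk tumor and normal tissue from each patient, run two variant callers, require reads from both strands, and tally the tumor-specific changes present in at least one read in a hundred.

Publish that tally straight away and you could be several times too high. Some errors are systematic, so they pass all those safeguards however deeply you sequence. Be especially wary when calls pile up just above one percent. Make five percent your default. Then split the lower calls into narrow bands and compare their substitution patterns with the calls above five. Extra T>G and weaker strand asymmetry are your warnings. The evidence doesn't cover every workflow, so go lower if every added band matches. Otherwise, report those calls as unresolved.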